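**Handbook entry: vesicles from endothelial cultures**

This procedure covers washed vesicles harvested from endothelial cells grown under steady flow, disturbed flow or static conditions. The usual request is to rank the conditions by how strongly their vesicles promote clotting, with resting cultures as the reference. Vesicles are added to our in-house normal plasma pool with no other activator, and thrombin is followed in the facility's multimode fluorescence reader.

Block the plasma's tissue factor pathway inhibitor (TFPI) with antibodies, and draw that plasma into low-contact-activation tubes.

1. Use citrate tubes such as Sarstedt Monovette 0.106 M, discarding the first. Activation by the tube can produce thrombin in blanks. Tube evidence is indirect, so check each pool.
2. Spin at 2,000 g for 15 minutes at room temperature, pool and respin to clear platelets. Freeze at −80°C.
3. Incubate thawed plasma, including calibrator plasma, with inhibitory anti-human TFPI for 15 minutes at 37°C. Titrate, starting at 100 µg/mL. This step matters most, because TFPI otherwise leaves weak samples with unfinished curves and scattered duplicates.
4. Combine 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Leave out corn trypsin inhibitor and phospholipid, which hide vesicle activity. Leaving them out cannot replace step 3.
5. Warm for 10 minutes, add calcium and substrate, and record for 90 minutes to capture the tails.
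6. Rank by peak only after treated blanks stay flat and resting-culture curves finish, since unfinished curves overstate peaks.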